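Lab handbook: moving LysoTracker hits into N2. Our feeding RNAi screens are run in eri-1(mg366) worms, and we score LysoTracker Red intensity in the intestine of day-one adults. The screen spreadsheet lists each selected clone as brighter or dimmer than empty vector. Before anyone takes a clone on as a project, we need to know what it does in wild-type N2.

1. Expect many weaker effects and allow for a few opposite ones, possibly large. The eri-1 mutation deepens knockdown and extends it to neurons, so it may change direction as well as size.
2. Retest both strains together, stage-matched, against their own empty-vector controls. Test two-sided, because one-sided confirmation discards reversals.
3. Repeat clones whose confidence intervals fall on opposite sides of zero effect, to exclude batch artifacts.
4. Dilute confirmed clones with empty-vector bacteria in eri-1, since neither cause is proven. Recovering the N2 direction suggests depth. Otherwise, compare gut-restricted with neuronal knockdown.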